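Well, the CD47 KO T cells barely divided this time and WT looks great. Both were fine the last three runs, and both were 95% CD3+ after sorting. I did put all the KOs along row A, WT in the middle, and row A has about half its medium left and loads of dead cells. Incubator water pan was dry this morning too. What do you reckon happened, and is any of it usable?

Row A almost certainly dried out. Edge wells evaporate fastest, especially with an empty water pan, and losing half the volume roughly doubles the salt concentration, enough to stall and kill T cells. With three good runs behind you, I wouldn't suspect the knockout.

The genotype comparison isn't usable, because every KO well was in the damaged row. Topping up or gating on live cells won't rescue it, since the survivors were stressed too. The WT wells can serve as a check on stimulation and staining if their volume held up. Record the run as a technical failure and repeat it:

1. Refill the pan with warm sterile water, check the door seal, temperature and CO2, and let the humidity recover overnight. Warn anyone sharing the incubator, and set a weekly refill reminder.

2. Keep cells out of the perimeter. On a 96-well plate, fill the outer 36 wells with 200 µl of sterile PBS and use the inner 60 for cultures, also at 200 µl.

3. Alternate KO and WT across the plate in triplicate, with unstimulated controls for each, so position can't masquerade as genotype.

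4. Use fresh cells with the same density and stimulation as your successful runs. Any spare cells kept in that incubator may have suffered too.

5. Put the plate toward the back, away from the door and direct fan airflow, and check the levels daily. Replace any PBS that has visibly dropped.

Before discarding this plate, measure what's left in a few edge and central wells with a pipette, and look at row A under the microscope. Low volume with shrunken cells in clear medium fits evaporation, whereas cloudiness or visible microbes would mean replacing your medium as well.

If the KOs still struggle in full interior wells beside healthy WT, check their viability straight after sorting and after any dye labelling to find where the damage starts.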